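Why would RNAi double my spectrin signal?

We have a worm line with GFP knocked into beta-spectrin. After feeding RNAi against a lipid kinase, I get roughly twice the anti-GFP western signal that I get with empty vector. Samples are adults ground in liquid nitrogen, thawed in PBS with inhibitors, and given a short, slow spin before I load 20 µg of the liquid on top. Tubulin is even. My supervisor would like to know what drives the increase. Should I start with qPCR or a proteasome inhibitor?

Hold off on both until you know that the worms contain more spectrin. PBS does not dissolve membranes or the skeleton attached to them, so your slow spin splits spectrin into two pools, and you only blot one. If RNAi loosens its attachment, less sediments and your band grows. That alone could produce a twofold difference, and neither tubulin nor further repeats would expose it.

The most important experiment is to pick about 100 adults from each feeding condition into 60 µl of SDS-containing lysis and sample buffer, boil them, and run about 25 worms' worth with no clearing. Then account for your original result:

1. Grind matched animals as before, checking that both samples are equally well broken. Intact tissue sinks too.
2. Set aside some input and spin the remainder straight away. Write down the g-force, as rpm varies in meaning between rotors.
3. Resuspend each pellet in a volume equal to its supernatant, and boil everything in sample buffer.
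4. Load by volume. Putting 20 µg in every lane would scramble the proportions.
5. With P for the pellet band and S for the supernatant band, work out p = P/(P + S). Make sure the two add up to about the equivalent input.

If tubulin partitions alike in both conditions, your RNAi-to-vector supernatant ratio should equal the total ratio × (1 − p_RNAi)/(1 − p_vector).

A steady total with lower p means that spectrin has moved. In that case, image the GFP alongside a membrane marker, because a pellet cannot distinguish proper attachment from aggregation. Faster sequential spins, volume-matched and probed for compartment markers, can separate smaller membranes if needed. A higher total justifies your qPCR, whether or not p also shifts.

The size of this effect is not well mapped across proteins, so measure it in several independently grown batches.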